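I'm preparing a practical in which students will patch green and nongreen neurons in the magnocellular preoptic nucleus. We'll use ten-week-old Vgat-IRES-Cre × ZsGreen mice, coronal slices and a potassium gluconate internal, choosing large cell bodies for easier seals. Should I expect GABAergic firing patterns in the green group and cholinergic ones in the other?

You're dividing adult cells by a label that remembers their whole development. Because the genetic change is irreversible, past and present users of a gene can end up the same color.

In the basal forebrain, this cross can turn anywhere from about 60% to nearly all cholinergic neurons green. Choosing large cells will favor them further. You may therefore find cholinergic firing in the green group and little in the other, leading students to misidentify it as GABAergic. Other labs' results vary, so stain a spare brain for ChAT.

For the GABAergic group, inject reporter-free Vgat-IRES-Cre mice at eight weeks with about 30 nl of AAV-hSyn-DIO-mCherry, hold the practical four weeks later, and verify the label by Vgat in situ hybridization. For the cholinergic group, a ChAT-Cre cross is usually as specific as virus. Whichever you use, confirm beforehand that at least 95% of its labeled cells stain for ChAT.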